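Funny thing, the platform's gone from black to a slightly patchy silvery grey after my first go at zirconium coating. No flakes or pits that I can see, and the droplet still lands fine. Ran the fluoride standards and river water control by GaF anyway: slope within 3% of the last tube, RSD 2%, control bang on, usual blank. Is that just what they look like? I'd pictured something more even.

Yes, that's what they look like. Zirconium treatment leaves a grey or silvery layer of carbide and oxide, and it's often patchy because the solution doesn't wet and dry evenly on graphite. Performance is the real test, and with a slope within 3%, a 2% RSD, a normal blank and the control on target, your coating is doing its job. Go ahead and run your samples, as there's no need to add another coat just to even out the colour.

The appearance will probably change with use, which is also normal. A little routine record keeping will tell you when it does need attention:

1. Note today's slope and firing count, and save a typical peak profile, so you have a good baseline for this tube.
2. Keep running the river water control every ten to twenty samples. A sustained sensitivity loss of around 10 to 15%, poorer repeatability or broader peaks is the cue to recoat, once you've checked that the droplet is still landing properly.
3. Glance at the platform when you clean the furnace, and replace the tube if it becomes cracked, pitted or flaky.

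Write down the volume, concentration and number of coating cycles while you remember them, because that recipe is worth repeating on the next tube.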